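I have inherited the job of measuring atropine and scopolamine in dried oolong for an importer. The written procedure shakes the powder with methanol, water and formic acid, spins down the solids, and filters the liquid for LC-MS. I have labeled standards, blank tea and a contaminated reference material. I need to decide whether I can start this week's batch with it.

Water with tropane alkaloids makes me pause, so I should recall when it matters. In citrate-buffered QuEChERS, wetting dried tea can substantially weaken their signals. The likely reason is that salts split the liquid into two layers, and the charged alkaloids stay in the aqueous one while the analyst collects the acetonitrile. For that preparation, I would begin with acetonitrile alone.

Here, methanol, water and formic acid form a single liquid phase. Centrifugation only removes leaf solids, and there is no separate aqueous layer to discard. The alkaloids will certainly be protonated, but that helps them dissolve in the very liquid I inject. Water also helps the solvent penetrate dry tissue.

I will follow the procedure as written, including the water. Labeled standards go in first, and then I will shake, spin and filter. The batch will carry the usual blank, spiked blank and reference material, and I will watch the internal standard areas for suppression as always. If those controls pass, I can report the importer's results.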